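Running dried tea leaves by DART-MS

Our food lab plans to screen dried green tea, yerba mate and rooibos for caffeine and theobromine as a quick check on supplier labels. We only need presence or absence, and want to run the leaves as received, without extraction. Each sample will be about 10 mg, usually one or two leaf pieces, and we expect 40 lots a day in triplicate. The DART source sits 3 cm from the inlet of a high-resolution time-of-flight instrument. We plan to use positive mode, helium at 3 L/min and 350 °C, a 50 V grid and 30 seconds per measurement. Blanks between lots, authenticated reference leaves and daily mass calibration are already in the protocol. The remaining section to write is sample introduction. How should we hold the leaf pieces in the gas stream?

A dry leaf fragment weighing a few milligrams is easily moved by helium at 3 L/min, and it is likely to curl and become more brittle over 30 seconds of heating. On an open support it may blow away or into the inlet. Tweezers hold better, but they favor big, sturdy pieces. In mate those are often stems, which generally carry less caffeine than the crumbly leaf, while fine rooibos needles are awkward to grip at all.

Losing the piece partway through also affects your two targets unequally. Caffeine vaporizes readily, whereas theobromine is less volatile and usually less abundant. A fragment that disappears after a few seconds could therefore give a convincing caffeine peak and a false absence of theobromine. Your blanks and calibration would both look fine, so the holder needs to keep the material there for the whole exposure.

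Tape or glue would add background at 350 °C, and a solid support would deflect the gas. Is keeping the piece in place enough, though? Even a firmly held leaf can scorch and shed dust under direct hot gas, and open mesh would let that dust reach the inlet. Over 120 runs a day, deposits from tea or mate could make rooibos appear to contain caffeine. Blanks would reveal the problem without preventing it, so I would enclose the leaf completely in a barrier that passes vapor and traps particles.

A filter paper cone works at your temperature and exposure time, a finding from limited testing that you couldn't have predicted beforehand. For each sample, wear gloves and fold a fresh 7 cm disc of 80 g/m² qualitative cellulose paper in half twice. Load the pieces at the tip, clamp it closed without adhesive, and set the tip on the central gas axis, keeping the holder out of the stream.

Expect some loss of sensitivity, and check your reference leaves against an empty cone to see that both alkaloids come through. Stay within 400 °C and one minute to avoid damaging the paper.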